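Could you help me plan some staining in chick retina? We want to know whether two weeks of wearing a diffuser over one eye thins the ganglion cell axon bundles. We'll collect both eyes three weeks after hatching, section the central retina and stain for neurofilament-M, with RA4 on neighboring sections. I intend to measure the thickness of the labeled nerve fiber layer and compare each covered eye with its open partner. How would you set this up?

Your birds will be three weeks past hatching, so you will be looking at axons in a mature nerve fiber layer. Neurofilament-M and RA4 both suit that purpose. They mislead when people count cell bodies in early retina: centrally, at embryonic days 5–6, they transiently label precursors of the other neuronal classes as well. That period will be long over in your tissue, so go ahead with the stains you have chosen.

1. Fix both eyes from each bird for the same time and process them together, so that unequal shrinkage doesn't create a thickness difference. Mark their orientation and record eye size before embedding.

2. Cut sections perpendicular to the retinal surface. An oblique cut makes every layer look thicker.

3. Choose sampling sites at fixed distances and directions from the optic nerve head. Axons converge there, so the layer's thickness depends strongly on where you measure.

4. Stain paired eyes in the same batch, using neurofilament-M on one series and RA4 on the next. Include a section without primary antibody to show the background.

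5. Code the slides and image them with constant settings for each stain, avoiding saturation.

6. Measure the labeled axon band between the ganglion cell layer and the inner limiting membrane at evenly spaced points. Set the spacing beforehand so that you don't favor prominent bundles.

7. Average the readings within each eye, then subtract the open eye's value from the covered eye's. Each bird contributes one difference per stain. Keep the eye sizes alongside these values, since an enlarged eye can spread its axons over more area.

Report the mean paired difference and its confidence interval as the change in thickness of the ganglion cell axon layer, using neurofilament-M as your primary readout.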